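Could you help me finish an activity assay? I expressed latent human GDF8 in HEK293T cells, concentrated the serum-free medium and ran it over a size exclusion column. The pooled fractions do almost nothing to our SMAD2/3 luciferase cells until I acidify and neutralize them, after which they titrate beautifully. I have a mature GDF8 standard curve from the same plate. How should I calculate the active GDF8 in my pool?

Count only the activity that GASP1, a selective GDF8/GDF11 antagonist, blocks. Your pool still contains host proteins, and the reporter also detects TGFβ and activins. A latent contaminant would stay quiet before acid and titrate just as beautifully afterward.

1. Purify empty-vector medium identically, matching starting volume, fractions and concentration factor.
2. Hold your pool, this mock and buffer at pH 2.5 for one hour, then neutralize. Save untreated aliquots.
3. Assay non-saturating dilutions with and without 100 nM GASP1, confirming that it silences a comparable dose of standard.
4. Convert each response to GDF8 equivalents first, since the curve is nonlinear. Calculate (equivalents without GASP1 − equivalents with GASP1) × dilution factor.
5. Check that dilutions agree, that standard spiked into activated mock is recovered, and that the resistant signal resembles the mock.
6. Confirm without acid on reporter cells transfected a day earlier with the protease TLL2, including mock, GASP1 and no-TLL2 controls.

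Report GASP1-sensitive activity in mature GDF8 equivalents. Evidence on the background's size is limited, so measure it in every preparation.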